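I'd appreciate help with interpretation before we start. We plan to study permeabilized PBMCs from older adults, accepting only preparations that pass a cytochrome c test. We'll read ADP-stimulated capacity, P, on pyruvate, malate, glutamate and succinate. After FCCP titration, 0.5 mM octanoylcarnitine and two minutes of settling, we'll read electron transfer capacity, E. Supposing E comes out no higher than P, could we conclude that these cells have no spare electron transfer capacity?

Most reviewers would ask about damaged outer membranes, but your cytochrome c criterion covers that. I'm more interested in the fact that two things change between your readings, and one is being treated as harmless because it is a nutrient. When a supposedly neutral addition works against the intended one, the two can cancel, and a real difference disappears.

For you, the intended change is uncoupling, and the accompanying one is octanoylcarnitine. At 0.5 mM it can decrease uncoupled PBMC respiration on exactly these substrates. This rests on limited observations, with no known mechanism or typical magnitude. However, even in healthy PBMCs the margin of E over P is only around a tenth of E, and varies widely. A modest inhibition could erase it, and you would blame age for something done by an injection. A fall wouldn't demonstrate faulty fatty acid oxidation either.

So that conclusion would be unsafe until you measure E without octanoylcarnitine, on the same four substrates as P. If E still lies clearly below P, examine drift and FCCP dosing. To learn what the original sequence would cost, inject octanoylcarnitine at the uncoupled plateau in a pilot, alongside a vehicle control, and calculate 1 − (flux after/flux before) from antimycin-corrected readings close to the injection. For fatty acid oxidation itself, use a parallel coupled chamber with ADP and 0.1 mM malate, and measure the gain after adding octanoylcarnitine and then cytochrome c.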